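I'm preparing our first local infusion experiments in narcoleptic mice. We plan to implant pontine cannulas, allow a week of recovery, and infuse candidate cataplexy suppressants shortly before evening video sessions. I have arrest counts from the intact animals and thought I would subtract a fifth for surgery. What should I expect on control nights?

Be ready for almost no arrests. Pontine cannulation plus vehicle can remove roughly 95% in male double orexin receptor knockouts. That estimate comes from sparse counts, and your loss may be much smaller, but subtracting a fifth could leave you planning to suppress events that scarcely occur.

Follow four to six reliably affected mice through preoperative, implant-only and vehicle sessions, ideally two of each. Choose your sample size from the vehicle counts, and test each drug against vehicle within animals. If control nights remain close to zero, screen your suppressants intraperitoneally.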